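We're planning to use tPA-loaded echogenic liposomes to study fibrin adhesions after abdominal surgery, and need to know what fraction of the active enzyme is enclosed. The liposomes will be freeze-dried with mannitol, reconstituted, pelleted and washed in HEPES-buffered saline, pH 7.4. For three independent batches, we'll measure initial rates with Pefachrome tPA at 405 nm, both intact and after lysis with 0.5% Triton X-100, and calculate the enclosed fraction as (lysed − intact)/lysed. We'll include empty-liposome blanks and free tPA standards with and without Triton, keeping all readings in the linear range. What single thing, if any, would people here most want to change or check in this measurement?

The calculation assumes that the intact reading sees only external tPA and the lysed reading sees all of it, with equal activity per molecule. Triton can change tPA activity and reduce adsorption to plastic, but the standards with and without detergent cover that. It also clears turbidity at 405 nm, which the empty-liposome blanks and use of rates should handle. Washing removes free enzyme and may lose buoyant, gas-rich vesicles, so I read the result as describing the washed preparation, which is fine if that is what gets used.

Mannitol gives me more trouble. It crystallizes during freezing and protects bilayers poorly, and the resulting defects are thought to help these liposomes trap air and become echogenic. The process therefore disrupts the very barrier the assay relies on. Pefachrome tPA is only several hundred daltons, against roughly 65 kDa for the enzyme, so an imperfectly resealed vesicle could retain tPA through every wash while admitting substrate. Enclosed enzyme would then contribute to the intact rate and be scored as external.

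The bilayers may well reseal on rehydration, and a charged peptide should cross a sealed membrane slowly. But I cannot tell from the plan whether these do. Three batches could share the same leak, and fast substrate entry would still give linear traces.

I can separate the possibilities with an inhibitor too large to follow the substrate. Excess active PAI-1, shown to silence the same amount of tPA in a lysed sample, should nearly abolish the intact rate if that rate comes from exposed enzyme. Substantial remaining activity would indicate tPA that is sheltered from proteins yet reached by substrate.

The unresolved risk is underestimating enclosure because substrate gets inside, so I would run that PAI-1 check on the reconstituted, washed liposomes first. If activity persists, I would count only the inhibitor-sensitive rate as external.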